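Size-exclusion chromatography is meant to give an antibody fragment its final cleanup. When the source is bovine plasma, however, similarly sized light chains emerge in the same peak, and the preparation looks purer than it is.

Sucrose gradients have a similar weakness. Messenger RNAs bearing a spare small ribosomal subunit are taken as evidence of ribosome splitting, but persist when the splitting factor ZNF598 is absent, possibly because stalled initiation complexes settle alongside. Each method lumps together things that move alike.

**A case to assess**

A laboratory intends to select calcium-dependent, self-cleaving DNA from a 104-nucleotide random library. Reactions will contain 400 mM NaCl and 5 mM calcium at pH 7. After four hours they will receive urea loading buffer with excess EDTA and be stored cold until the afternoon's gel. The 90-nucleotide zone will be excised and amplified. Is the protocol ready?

Membership of that zone is the sole evidence of reaction, and a zone admits anything of matching mobility. It corresponds to the column peak, with compact, uncut strands as the light chains. Cleavage would be overestimated, and amplification could let non-catalysts displace catalysts.

EDTA captures the calcium but leaves sodium, which by itself lets guanine-rich strands fold within minutes and remain folded in urea gels.

After chelating, therefore, precipitate with ethanol and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt, heat at 90 °C for five minutes, and load immediately. Accept a growing band as activity only after detecting the released 14-nucleotide fragment as well.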